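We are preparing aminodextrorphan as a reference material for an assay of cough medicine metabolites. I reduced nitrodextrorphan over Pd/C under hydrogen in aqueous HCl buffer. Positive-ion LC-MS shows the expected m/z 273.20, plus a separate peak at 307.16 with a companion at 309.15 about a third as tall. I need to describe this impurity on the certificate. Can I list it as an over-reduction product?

That 3:1 pair, starting 33.96 above your product after a reaction in HCl, points to chlorine replacing hydrogen. Adding a molecule of hydrogen would give only +2. Phenolic morphinans can become chlorinated despite the reducing conditions, probably on the phenol ring. Precedent is slim and may not extend to your compound, so list it provisionally as a monochlorinated amine, isolate it, and check by NMR for a missing aromatic proton. Remake the standard from the free base using acetic acid instead of HCl, and verify that 307/309 disappears.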